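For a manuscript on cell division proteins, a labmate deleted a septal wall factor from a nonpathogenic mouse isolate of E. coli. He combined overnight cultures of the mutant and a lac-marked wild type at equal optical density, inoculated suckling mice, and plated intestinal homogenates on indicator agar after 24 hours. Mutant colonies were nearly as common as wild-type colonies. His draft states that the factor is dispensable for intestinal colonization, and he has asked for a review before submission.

The draft claims more than the experiment shows, because every cell entered the animal in stationary phase. A mutant can be badly formed during growth yet look normal by morning, and a disadvantage of tens of fold can then shrink to less than twofold. A day inside the mouse does not guarantee a fair test, since cells may encounter bile before they restart growth and divide only in protected sites. That explanation is unproven, and nobody knows how widespread the effect is, but he can test his strain as follows.

Begin with microscopy of both strains in the inoculum medium, measuring length, width, and branching during exponential growth and in stationary phase. A mutant phenotype that changes between the two makes the next step especially important.

Then make the essential addition, which is a competition with both strains harvested in exponential phase, run beside a repeat with both in stationary phase. Follow separate growth curves in case the mutant lags, and confirm the morphology of the cells actually given.

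Treat the two arms identically and deliver the same viable dose. Equal optical density may not mean equal numbers of live cells, so calibrate by plating and plate each final mixture.

For every pup, compute CI = (mutant/wild type in the intestine) / (mutant/wild type in its inoculum). Test log(CI) in one arm directly against the other, and divide the geometric means to estimate how much the starting phase matters.

Put the same mixtures into broth to see whether any loss also occurs outside the animal. Measure survival after a short bile treatment in each phase to see whether fragility could account for it.

If the arms disagree, he should report a colonization defect that depends on inoculum growth phase. If both sit near one, the factor contributes little in suckling mice at 24 hours. If he submits now, he should remove "dispensable," attribute the result to stationary-phase inocula, and state that exponential-phase inocula were not tested.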